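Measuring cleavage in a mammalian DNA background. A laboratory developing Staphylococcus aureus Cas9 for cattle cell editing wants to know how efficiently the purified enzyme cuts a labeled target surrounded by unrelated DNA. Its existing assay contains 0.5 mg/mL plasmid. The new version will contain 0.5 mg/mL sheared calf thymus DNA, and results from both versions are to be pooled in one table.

The usual approach is to match backgrounds by mass, normalize each curve to its endpoint and compare rate constants, which discards any difference in how much target gets cut. That difference can be large. With Streptococcus pyogenes Cas9, about 0.6 mg/mL of plasmid or sheared salmon sperm DNA gives similar fast-phase rates, yet salmon DNA can hold cleavage to around a fifth of the target. The variants SpG and SpRY go from slow cutting in plasmid to none detectable in salmon DNA. The more varied sequences and exposed ends of the sheared material perhaps give the enzyme more places to bind.

A different nuclease with calf thymus DNA may show a large gap or none, so begin with a direct comparison. Assemble three reactions sharing the same enzyme, guide, target and buffer. Leave one without background, and give the others 0.5 mg/mL plasmid or 0.5 mg/mL of the calf thymus stock intended for the work. Sample near 1 minute, 10 minutes and 2 hours, and express product as a fraction of all target in the sample.

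Should the backgrounds diverge, or either yield a flat trace, lower doses are worth exploring ahead of longer incubations. Dilute each DNA independently to 0.2, 0.05 and 0.01 mg/mL, retaining the zero control, and look for measurable product.

Next, collect closely sampled time courses for up to 2 hours at the selected doses. Fit a sum of two exponentials, or a single one when the slower phase cannot be resolved. Let the amplitudes float in units of total target. Every table entry should state the DNA, its dose, the amplitude and the rate.

The laboratory should pool the two versions only if rate and plateau both agree. If either differs, it should give calf thymus DNA its own dose and tabulate those results separately.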